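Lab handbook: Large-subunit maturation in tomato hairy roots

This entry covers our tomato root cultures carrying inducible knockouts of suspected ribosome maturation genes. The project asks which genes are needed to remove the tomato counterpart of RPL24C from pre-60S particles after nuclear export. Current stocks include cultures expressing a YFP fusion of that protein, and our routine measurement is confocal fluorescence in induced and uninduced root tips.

Each cytosolic pixel collects light from both free and particle-bound protein, so retention need not increase brightness. In Arabidopsis, RPL24C-YFP is abundant in the cytosol beforehand and fades there when release is blocked, reversing the yeast and human pattern. Tomato may differ, so validate each step.

1. Build an N-terminal YFP fusion of tomato NOG1. Arabidopsis YFP-NOG1-1 is normally nucleolar, and the yeast release order predicts that it stays trapped until RPL24C leaves.
2. Examine uninduced roots and reject any reporter whose cytosol rivals its nucleolus. A low baseline matters more than tagging the direct substrate.
3. Check for nuclear retention with 10 µg/mL leptomycin B, because only a shuttling protein can report a cytoplasmic step.
4. Image both groups about three days after induction, holding settings constant so that intensities are comparable.
5. Score gains in background-subtracted cytosolic mean against the spread among control roots, since no established threshold exists.
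6. Confirm enrichment of the RPL24C, NOG1 and BUD20 counterparts in cytosolic 60S fractions by mass spectrometry, because other maturation faults could also move the reporter.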